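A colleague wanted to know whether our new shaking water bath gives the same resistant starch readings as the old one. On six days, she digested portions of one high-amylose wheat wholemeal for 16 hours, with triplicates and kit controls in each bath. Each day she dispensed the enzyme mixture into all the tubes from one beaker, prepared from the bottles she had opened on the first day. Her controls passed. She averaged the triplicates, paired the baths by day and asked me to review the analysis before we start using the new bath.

The usual approach is to check the controls and compare the readings directly, and its flaw is that controls can miss a change in pancreatic α-amylase lot. Another lot with the same labelled activity can double the reading for wheat wholemeal while kit controls and purified starch barely move. Because flours shift by different amounts, even the ratio of two flours assayed together can depend on the lot.

Here, however, both baths received enzyme from the same beaker, the same bottles served throughout, and every tube held the same flour. There is no change of lot and no ratio between different flours. Her paired analysis is right, and she can finish it as follows.

1. Use the laboratory's existing tolerance to define the largest acceptable difference between baths.
2. Confirm that the blanks and triplicates meet the usual criteria, and express all results on a dry-weight basis.
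3. Average the triplicates for each bath on each day. Tubes sharing a bath on one day do not count as independent runs.
4. Subtract the old-bath mean from the new-bath mean for each day, giving six differences.
5. Calculate their mean, d, and standard deviation, s. The 95% confidence interval is d ± 2.571 × s/√6, using five degrees of freedom.
6. Accept the new bath for this material if the whole interval lies within the tolerance. If it lies wholly outside, check temperature and shaking speed. If it straddles a limit, the comparison is inconclusive.
7. Record the enzyme lot with the results, as for any run.

She needs neither a second lot nor a correction factor to answer this question.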